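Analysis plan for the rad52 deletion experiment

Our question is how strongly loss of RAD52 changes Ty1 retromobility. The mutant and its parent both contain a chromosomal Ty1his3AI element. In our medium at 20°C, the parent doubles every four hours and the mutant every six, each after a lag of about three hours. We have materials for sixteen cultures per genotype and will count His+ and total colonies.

Harvest each genotype in mid-exponential growth after the same number of doublings, and plate it at once. Starting from 30°C precultures diluted to 5,000 cells/mL, eleven doublings gives about 10⁷ cells/mL. The parent should arrive at 3 + 11 × 4 = 47 hours and the mutant at 69 hours. Let density readings decide the actual times, and verify that neither strain is slowing.

Waiting until both saturate would distort the comparison, since early stationary cultures can yield apparent rates around one sixth of exponential ones. Nor can the parent be kept dividing at 30°C while the mutant catches up. Its His+ share would shrink with successive doublings, although the insertions themselves are heritable.

For each culture, calculate frequency from dilution-corrected counts on histidine-free and rich plates, and calculate doublings as log2(final/initial viable density). Label fluctuation estimates as apparent rates, because the estimators assume equal fitness, and state phase and doublings. The loss may differ in this mutant, so confirm the genotype ratio at another exponential density.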